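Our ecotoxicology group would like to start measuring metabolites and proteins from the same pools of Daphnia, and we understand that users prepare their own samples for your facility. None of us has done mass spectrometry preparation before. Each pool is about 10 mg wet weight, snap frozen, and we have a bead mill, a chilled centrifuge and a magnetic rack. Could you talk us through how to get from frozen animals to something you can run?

I'd extract the metabolites with cold solvent, then digest the precipitated protein from the same tube on magnetic beads (SP3). A 10 mg pool should give a few hundred micrograms of protein, which is plenty. Confirm solvents and submission amounts with us before starting, and practise on spare pools.

- Keep the animals frozen until you add 500 µL of cold 80% LC-MS grade methanol. Mill with ceramic beads for two 30 second bursts, cooling between them.
- Leave at -20°C for an hour, then spin at 16,000 g for 15 minutes at 4°C. Transfer the supernatant, which is your metabolite sample, and store it at -80°C.
- Briefly air dry the pellet, add 200 µL of 2% SDS in 50 mM HEPES, pH 8, mill again and heat at 95°C for five minutes, since Daphnia gut proteases are very active. Spin out the carapace and measure protein by BCA assay.
- Take 20 µg in 50 µL. Reduce with 5 mM DTT for 30 minutes at 56°C, cool, then alkylate with 15 mM iodoacetamide for 30 minutes in the dark.
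- Add 200 µg of carboxylated magnetic beads and ethanol to 50%. Shake for ten minutes, then wash three times on the magnet with 80% ethanol to remove the SDS.
- Digest overnight at 37°C with 0.5 µg of sequencing grade trypsin in 100 µL of 50 mM ammonium bicarbonate. Collect the liquid off the beads, acidify to 1% formic acid and freeze.

Bring both fractions on dry ice, with an empty tube processed as a blank and a pooled quality control made from a little of each metabolite extract. Aim for six pools per treatment, processed in random order, and avoid Triton and Tween.

If you also want lipids, a two-phase MTBE, methanol and water extraction is better, though fiddlier. For future collections, standardise age, egg status and time since feeding, because eggs and gut algae contribute to both profiles.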